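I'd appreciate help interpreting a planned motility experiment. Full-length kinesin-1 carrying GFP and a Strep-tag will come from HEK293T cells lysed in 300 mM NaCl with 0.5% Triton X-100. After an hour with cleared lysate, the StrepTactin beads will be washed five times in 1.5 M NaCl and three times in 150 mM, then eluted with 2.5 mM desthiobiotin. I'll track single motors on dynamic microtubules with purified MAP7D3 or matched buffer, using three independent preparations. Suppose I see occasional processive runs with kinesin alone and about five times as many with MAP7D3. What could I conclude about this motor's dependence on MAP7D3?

The interpretation depends on whether your kinesin-only sample really lacks MAP7 proteins, since HEK293T cells make their own. To account for the baseline runs, these would have to stay attached throughout purification. MAP7 proteins bind the kinesin stalk reversibly, and five washes in 1.5 M NaCl, followed by three more, should strip such partners while the Strep-tag holds. The overexpressed motor should also greatly outnumber them at the outset, and dilution to single-molecule concentrations favours dissociation of whatever remains. Meaningful carryover is therefore unlikely. Any trace would be present in both conditions and would tend to shrink the stimulation you measure.

Occasional runs are also what you would expect from full-length kinesin-1, which is mostly autoinhibited but sometimes opens and engages a microtubule. Compare runs per unit microtubule length and time at equal motor concentration, using the three preparations as your replicates.

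You could conclude that this kinesin can move processively without MAP7D3, and that MAP7D3 directly increases the frequency of productive runs about fivefold under your conditions.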